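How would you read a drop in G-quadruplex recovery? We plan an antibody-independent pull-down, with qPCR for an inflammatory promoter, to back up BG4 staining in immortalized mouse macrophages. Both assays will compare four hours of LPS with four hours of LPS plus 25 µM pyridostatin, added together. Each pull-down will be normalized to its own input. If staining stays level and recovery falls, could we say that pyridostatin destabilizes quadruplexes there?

Unequal starting material is the familiar explanation for lower recovery, but normalizing to input deals with it.

The harder issue is that your reference is itself a treatment that can move the measurement. Two agents that each raise a signal needn't raise it together, and subtracting one from the combination then misrepresents the other. Two methods sharing that design share its ambiguity.

LPS alone can increase quadruplex recovery at an inflammatory promoter, as can pyridostatin, while the pair returns it to baseline. The evidence is narrow, and the suggested cause, a shutdown of transcription, is unproven. Still, against your raised LPS reference, a stabilizer could look like a destabilizer.

So no, you couldn't say that. Nor would level staining help, because LPS alongside or before pyridostatin can remove the BG4 increase, despite co-treatment still suppressing cytokines. Add vehicle and pyridostatin-only samples to both assays, keeping 25 µM and four hours. For the stain, calculate the ratio of mean nuclear intensities in three independent experiments, and let ligand against vehicle in unstimulated cells decide whether the compound stabilizes quadruplexes.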